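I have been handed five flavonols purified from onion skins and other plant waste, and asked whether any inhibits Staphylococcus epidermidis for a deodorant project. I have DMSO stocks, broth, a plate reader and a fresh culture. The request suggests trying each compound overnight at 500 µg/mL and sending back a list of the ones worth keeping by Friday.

Growth at 500 wouldn't tell me what happens lower down. In S. aureus, some flavonols lose their effect at merely two to four times the lowest inhibitory dose. That finding varies between labs and may not carry over to my organism, so I need to check. I'll run doubling concentrations from 8 to 512 µg/mL, match DMSO throughout, subtract cell-free compound blanks, and inspect every well. Anything that halves growth anywhere stays on my list, even if stronger doses fail. I'll repeat any reversal with hourly readings for 24 hours.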